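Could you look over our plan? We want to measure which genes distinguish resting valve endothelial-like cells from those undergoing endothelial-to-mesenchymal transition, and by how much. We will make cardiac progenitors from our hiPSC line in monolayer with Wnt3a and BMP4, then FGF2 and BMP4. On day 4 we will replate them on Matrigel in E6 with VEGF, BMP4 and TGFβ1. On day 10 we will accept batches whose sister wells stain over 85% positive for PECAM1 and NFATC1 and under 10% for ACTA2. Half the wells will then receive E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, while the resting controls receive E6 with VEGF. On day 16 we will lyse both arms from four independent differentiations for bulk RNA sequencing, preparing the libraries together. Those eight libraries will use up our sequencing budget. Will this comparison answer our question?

Splitting each of four independent differentiations between the arms lets you account for batch differences in a paired analysis, and preparing the libraries together limits technical confounding. Four pairs may miss subtle changes, but a substantial transition should produce plenty of large ones. Your media differ, so some genes will respond directly to FGF2, TGFβ1 or VEGF withdrawal, though that is acceptable if you describe the result as the transition induced this way.

Your staining threshold guards against a poor differentiation, but it describes the cells on day 10, and you sequence them on day 16. What will be in the resting wells by then? Those cells have already had six days of BMP4 and TGFβ1, both of which promote the transition, and will spend six more in a minimal medium with only VEGF added. Stem cell-derived endothelium is prone to drifting towards a mesenchymal state, and VEGF may not prevent it, though results on this drift differ between labs. Also, up to 15% of an accepted culture can lack your endothelial markers. If those cells multiply while endothelial cells die and wash away at feeding, they could supply much of the control RNA.

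Either way, you would be comparing two partly mesenchymal cultures. Suppose a gene is expressed a hundred times more strongly in mesenchymal cells. If such cells make up a fifth of your control, with similar RNA content per cell, you would measure only about a fivefold change, even with complete conversion in the treated arm. All four replicates could agree on that wrong number, and bulk sequencing could not cleanly separate the mixture afterwards. I cannot tell whether your controls will drift, but nothing in the plan would warn you before the money was spent.

So run the cultures, but freeze the day 16 lysates and stain sister wells from both arms that day for PECAM1, NFATC1 and ACTA2. Make the libraries only if the controls still meet your day 10 criteria and the treated cells have clearly shifted. Otherwise, fix the culture conditions before sequencing.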